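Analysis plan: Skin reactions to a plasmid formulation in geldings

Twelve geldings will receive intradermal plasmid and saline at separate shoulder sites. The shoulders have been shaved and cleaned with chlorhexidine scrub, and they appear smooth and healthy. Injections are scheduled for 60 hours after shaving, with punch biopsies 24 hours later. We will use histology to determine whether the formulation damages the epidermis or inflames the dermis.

Saline sites will not be presumed intact. At 84 hours, shaved and scrubbed skin may still have microscopic ulcers and mixed, mostly lymphocytic perivascular dermatitis despite its appearance. Counting every lesion as a reaction would wrongly blame the plasmid.

We will therefore add biopsies of untouched and of prepared, uninjected skin, which will estimate a background whose frequency is poorly known. Local anaesthesia will be uniform. Additional geldings will receive only vehicle, as a check on systemic effects.

A blinded reader will score the epidermis and the papillary and reticular dermis individually. Because H&E can miss differences, calprotectin-positive myeloid cells will also be averaged over five random fields per dermal layer, omitting epidermis and hair sheaths. Contrasts will be made within geldings, primarily in the reticular dermis.

Only ulceration exceeding that of prepared controls will be attributed to the formulation. If controls are ulcerated and no excess appears, the epidermal result will be reported as inconclusive, because injury could be masked. We would then pilot an untested alternative, gentle clipping with shaving deferred until biopsy.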